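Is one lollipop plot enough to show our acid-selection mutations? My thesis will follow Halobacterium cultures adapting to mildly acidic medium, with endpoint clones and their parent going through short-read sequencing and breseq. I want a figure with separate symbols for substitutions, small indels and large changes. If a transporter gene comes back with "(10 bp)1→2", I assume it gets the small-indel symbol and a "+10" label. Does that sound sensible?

Hold off on "+10". In Halobacterium short-read data, that notation can stand for an entire insertion sequence, a kilobase or more long. Many of these elements copy a short stretch of target DNA on arrival, and the call can show the copied stretch without mentioning what lies between the copies. Your label would then be about a hundredfold too small. Slippage during replication also makes real ten-base duplications, so the table alone cannot choose your symbol.

Drop anything also found in the parent, and regard the remaining duplications of roughly 8–11 bp as probable insertions. Put a primer on each side of each site, run PCR, and compare the band with the length your reference predicts. For instance, a predicted 500 bp product becomes about 1.5 kb if it contains a one-kilobase element. Then purify the product and Sanger-sequence it from both ends, which shows either the element with its flanking repeats or two directly adjacent copies.

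Draw the transporter mutation as a probable large insertion in your draft, and write its final label from the PCR and Sanger results.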